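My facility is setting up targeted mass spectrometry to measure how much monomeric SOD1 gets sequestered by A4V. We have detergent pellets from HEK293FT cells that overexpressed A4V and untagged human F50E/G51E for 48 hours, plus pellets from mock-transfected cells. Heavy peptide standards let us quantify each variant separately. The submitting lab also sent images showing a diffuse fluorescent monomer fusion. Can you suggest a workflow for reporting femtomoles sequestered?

A detergent pellet collects whatever is insoluble, regardless of how it became so. Precise peptide measurements cannot recover that history. This matters because untagged F50E/G51E, though close to native as a pure protein, is about as insoluble as A4V when overexpressed alone in this line for two days. The images offer false comfort, since fusions of that same monomer normally appear soluble.

Request new cultures expressing monomer alone, wild type alone, A4V alone and the pair. Ask for untagged constructs, comparable expression and identical extraction, with both fractions collected at 24 and 48 hours. Mock cells cannot supply the baseline because they contain no monomer.

Correct for the share of each fraction injected, then calculate each variant's index as femtomoles in the pellet divided by femtomoles in the supernatant. Examine the monomer-only index first. If it lies well above wild type, report paired and unpaired indices side by side as detergent insolubility. Do not label their difference "sequestered," because co-expression can alter the background and separate aggregates can sediment together.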